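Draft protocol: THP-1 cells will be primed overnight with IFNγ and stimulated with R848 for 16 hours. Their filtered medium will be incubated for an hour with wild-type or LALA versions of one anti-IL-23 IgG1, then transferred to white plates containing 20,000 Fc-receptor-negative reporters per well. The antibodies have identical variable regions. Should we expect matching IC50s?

Comments: Cell-made cytokine and differing Fc regions can be a troublesome pairing. When secretion continues beside the reporters, neutralization appears harder, and a silenced antibody's IC50 rises about tenfold. Wild type stays near baseline, probably because CD64 anchors it to the producers.

Both effects need producers in the assay well. Here filtration removes them, leaving a fixed amount of IL-23 that either antibody can bind in advance. Expect matching IC50s, and proceed as drafted:

1. Divide one pool of medium between the two dilution series.
2. Incubate for the hour and transfer to the reporters.
3. Fit four-parameter curves and report both soluble-assay IC50s.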